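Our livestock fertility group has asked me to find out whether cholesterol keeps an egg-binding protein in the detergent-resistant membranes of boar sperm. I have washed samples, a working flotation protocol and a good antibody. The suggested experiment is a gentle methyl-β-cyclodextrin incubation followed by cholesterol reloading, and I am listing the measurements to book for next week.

I should book phosphatidylcholine and sphingolipid analysis alongside cholesterol. Gentle treatment can lower their shares and stop a protein floating while bulk cholesterol appears intact, and reloading may still rescue it. Cholesterol readings and rescue alone therefore cannot tell me what was stripped out. Results elsewhere are inconsistent, so I must check this in sperm. I will measure all three per milligram of membrane protein in every condition and compute losses as 1 − treated/vehicle. If other lipids drop, I can claim only a cyclodextrin effect that cholesterol loading reverses.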